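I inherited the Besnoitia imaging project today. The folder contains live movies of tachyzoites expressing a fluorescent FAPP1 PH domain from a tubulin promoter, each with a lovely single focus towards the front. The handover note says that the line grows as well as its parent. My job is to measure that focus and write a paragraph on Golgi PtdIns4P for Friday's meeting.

A strong promoter driving a tight lipid binder worries me. In Toxoplasma, that pairing can manufacture a Golgi-like focus from unusually small vesicles of dense granule cargo, even in thriving parasites. I cannot assume that Besnoitia does likewise, so I will check before measuring.

I need granule cargo staining in this line beside its probe-free parent. If cargo bunches up mainly with the probe, I will call that cluster induced. My paragraph will then rest on dim cells or weaker-binding GOLPH3, provided their granules look parental.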